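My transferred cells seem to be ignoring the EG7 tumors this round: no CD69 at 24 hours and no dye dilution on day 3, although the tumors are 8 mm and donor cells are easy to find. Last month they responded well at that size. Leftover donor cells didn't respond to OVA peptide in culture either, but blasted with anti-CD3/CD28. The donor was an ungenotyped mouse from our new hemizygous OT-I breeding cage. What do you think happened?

Your donor was most likely a transgene-negative littermate. A hemizygous by wild-type cross gives half negative pups, and two hemizygous parents give a quarter. Polyclonal CD8 cells would do exactly this: engraft, respond to anti-CD3/CD28, and show no detectable response to OVA. Antigen loss from EG7 wouldn't explain the failed peptide culture.

Stain leftover cells, or donor cells from a recipient, for CD8, Vα2 and Vβ5, or use a Kb/SIINFEKL tetramer. Nearly all OT-I CD8 cells should be double positive, compared with around one percent or fewer in a wild-type mouse. PCR on saved donor tissue also works.

If they do prove to be OT-I, check that the peptide was SIINFEKL rather than the OT-II peptide, and retest a fresh aliquot at 10 nM with splenocytes and a known OT-I control. Only if that works would I chase the tumor, by checking OVA expression and thawing an early vial under G418 selection.

For the next round, stain a drop of blood from each donor beforehand, and confirm the breeders too, in case the cage was set up with the wrong mice. Your current recipients could take verified cells with a different dye or congenic marker, but at 8 mm EG7 may reach your endpoint before day 3, so I'd implant a fresh cohort now.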